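## Bicarbonate gives higher ATI totals in some wheat flours

In some common and durum wheat wholemeal flours, mild ammonium bicarbonate extraction gives more total amylase/trypsin inhibitor (ATI) by targeted LC-MS/MS than hot propanol/Tris/DTT followed by acetone precipitation. Results differ between labs, so check this in your own flour.

The harsher workflow is tempting because, before precipitation, its extract holds about as much bulk protein as sequential Osborne fractionation yields. Choosing it for that reason risks underestimating ATIs. The inhibitors 0.19, 0.53 and WASI read markedly lower with it. CM1 and CM3 also read lower, while 0.28, CM2, CM16, CM17 and WTI read about the same. Only the chymotrypsin inhibitor WCI reads much higher.

The cause is unproven. Propanol may dissolve some ATIs poorly, or the shortfall may arise later, during precipitation or digestion.

In durum, the gap occurs in some gene-edited lines, but in at least one unmodified cultivar the total per gram of flour does not clearly differ between workflows. Allow for a different ranking in other cultivars, processed foods and other cereals. Propanol/DTT reportedly works well for barley's counterpart of 0.19 and 0.53.

## Extracting ATIs alone or with gluten

For wheat ATIs alone, use bicarbonate by default. Extract 50 mg flour twice with 0.5 mL of 50 mM ammonium bicarbonate (pH 7.8) for 30 minutes at 22°C. Centrifuge for 25 minutes at 3,550 × g and vacuum-dry the pooled supernatants. This extracts little gluten, and complete ATI recovery is unproven.

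If you need gluten from the same extract, propanol is workable, at the risk of lower ATI totals. Extract 50 mg flour twice with 1 mL of 50% 1-propanol in 0.5 M Tris-HCl (pH 8.8) with 1% DTT for 30 minutes at 60°C. Centrifuge for 25 minutes at 3,750 × g and make the pooled supernatants up to 2 mL. Precipitate 1.5 mL with 6 mL ice-cold acetone overnight at −20°C.

Keep the extraction identical across samples you compare, although this does not remove bias that varies between ATIs or flours.

## Compare both workflows on your flour

Run one representative flour through both workflows in triplicate with labelled peptide standards. Express results per gram of flour, correcting for using only three-quarters of the propanol extract. Compare the total and each ATI you need, especially 0.19, 0.53, WASI and WCI. If propanol matches or exceeds bicarbonate for your targets, you can use propanol. If bicarbonate reads higher, keep it for measuring those ATIs.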